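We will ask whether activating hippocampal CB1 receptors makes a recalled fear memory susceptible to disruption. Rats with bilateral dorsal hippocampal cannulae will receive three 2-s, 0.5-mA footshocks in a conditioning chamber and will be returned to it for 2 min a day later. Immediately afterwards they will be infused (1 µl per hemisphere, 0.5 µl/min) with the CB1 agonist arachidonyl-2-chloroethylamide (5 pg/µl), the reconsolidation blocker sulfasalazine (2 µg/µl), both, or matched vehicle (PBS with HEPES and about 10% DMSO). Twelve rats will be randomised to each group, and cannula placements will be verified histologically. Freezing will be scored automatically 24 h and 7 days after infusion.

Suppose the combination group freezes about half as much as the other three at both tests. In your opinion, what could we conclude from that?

From the rat's side, two minutes in the chamber is enough to recall the shocks but probably too brief for much extinction. The drugs arrive over the next few minutes, when the trace could be destabilised, and should have largely cleared before testing. Lingering sedation or altered movement is therefore a poor explanation, especially at seven days.

Could the combination simply disturb the hippocampus, regardless of recall? It would have to cause a week-long deficit that neither drug produces even partly alone. The neurons meet a single pulse of roughly 14 nM agonist, diluted further in tissue, while the sulfasalazine, DMSO and infusion volume are all matched in groups that freeze normally. Lasting injury from adding so little agonist seems unlikely.

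I would conclude that the agonist and sulfasalazine together produce a lasting memory impairment, most plausibly because CB1 activation destabilises a memory that brief recall alone leaves stable, allowing sulfasalazine to block its restabilisation. That supports your hypothesis. Because every rat was re-exposed, the requirement for recall remains an inference. Giving the combination or vehicle without re-exposure would test it directly, and I would expect freezing to remain intact in those rats.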